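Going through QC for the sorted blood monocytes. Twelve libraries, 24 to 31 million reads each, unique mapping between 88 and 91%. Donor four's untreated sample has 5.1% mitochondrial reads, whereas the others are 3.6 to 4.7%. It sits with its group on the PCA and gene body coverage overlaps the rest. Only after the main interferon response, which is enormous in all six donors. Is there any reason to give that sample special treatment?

No, treat it like the others. A mitochondrial fraction of 5.1% is unremarkable for monocytes and barely above the rest, and the mapping, PCA and gene body coverage all show a sound library. Keep all twelve and run the interferon comparison with donor as a blocking factor.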